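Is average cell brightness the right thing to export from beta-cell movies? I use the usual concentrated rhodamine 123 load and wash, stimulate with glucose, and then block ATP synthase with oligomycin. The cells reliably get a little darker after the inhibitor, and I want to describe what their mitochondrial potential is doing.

Export nuclear brightness instead. Oligomycin can dim the supposedly constant, quenched mitochondrial signal, which dominates the cell average and can reproducibly fake hyperpolarization. Nuclear dye reports the cytosolic pool without that interference.

Spatially high-pass filter your movie, project the maximum across time, and select nuclear patches that remain free of mitochondria. Measure them in the original frames, subtract background, and divide by baseline. A decline indicates hyperpolarization, provided FCCP produces a rise. Plot filtered mitochondrial brightness separately, because darkening mitochondria beside an unchanged nucleus reveal the artifact.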